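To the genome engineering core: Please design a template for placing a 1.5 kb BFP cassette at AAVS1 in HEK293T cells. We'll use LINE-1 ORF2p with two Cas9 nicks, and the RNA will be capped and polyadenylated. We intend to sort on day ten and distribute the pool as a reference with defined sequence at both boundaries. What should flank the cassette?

Thanks for the request. Defined boundaries require the enzyme to start just where we pair the primer. One that prefers a different stretch of template, and can extend an imperfect match, may not oblige. For ORF2p that stretch is the poly(A) tail, where the first-strand flap apparently primes by mistake. The resulting alleles are still blue, so your reference would be a hidden mixture.

We'll flank the cassette with primer binding sites of about 30 nt each. A prime-editing length of 13 nt can leave half the first-strand junctions faulty, though the second-strand end exceeds 95% clean. At 30 nt, expect roughly 80% with comparable efficiency, while 50 nt yields fewer insertions. These figures rest on few data, and even 80% isn't uniform. We'll therefore sequence each junction separately, and recommend distributing a clone confirmed by long reads across the insertion.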